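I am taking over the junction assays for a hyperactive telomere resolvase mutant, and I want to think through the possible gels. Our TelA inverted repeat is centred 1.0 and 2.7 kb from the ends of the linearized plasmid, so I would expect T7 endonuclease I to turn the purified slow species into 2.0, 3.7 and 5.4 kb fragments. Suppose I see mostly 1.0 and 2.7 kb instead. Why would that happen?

Such bands arise because T7 endonuclease I can cut these mutants' junctions mainly into single arms. It probably cuts all four strands. Symmetry might encourage that, but overdigestion after normal resolution could look identical, and an asymmetric centre is no dependable cure.

I will keep all five sizes in my prediction, run junction without nuclease and linear substrate with it, and exclude ordinary telomere resolution by the mutant. If those checks are clean and single arms dominate while some junction remains uncut, I will accept them as junction products.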